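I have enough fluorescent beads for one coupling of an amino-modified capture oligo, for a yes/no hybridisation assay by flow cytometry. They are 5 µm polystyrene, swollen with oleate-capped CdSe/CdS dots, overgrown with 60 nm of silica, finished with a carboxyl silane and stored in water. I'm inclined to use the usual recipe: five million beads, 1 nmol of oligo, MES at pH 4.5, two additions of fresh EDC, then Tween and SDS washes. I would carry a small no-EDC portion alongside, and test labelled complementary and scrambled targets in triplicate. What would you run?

With only one coupling available, the main worry is losing the beads' fluorescence. Acid and coupling reagents can quench exposed CdSe/CdS dots by disturbing their ligands, but yours sit in hydrophobic polystyrene beneath 60 nm of silica. Even if that shell is somewhat porous, aqueous MES will not swell the polymer, and brief Tween and SDS washes are unlikely to extract the dots. Silica itself is stable at pH 4.5, so I see little reason to change the buffer.

A positive result also needs accessible carboxyls, and these are less certain because silane layers can slowly hydrolyse in water. However, a yes/no assay should tolerate considerable loss. One nanomole offers roughly a hundred million oligos per bead, far more than the surface can hold, while detection typically needs only thousands of bound labels. The second addition of fresh EDC covers hydrolysis of the first.

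Adsorbed oligo could imitate coupling, but the negatively charged surface discourages it, and your no-EDC portion would reveal any that survives washing. The scrambled target covers sticking through the dye or unrelated sequence. Dot emission could also spill into the reporter channel, although it is narrow enough for ordinary label and filter selection to handle, and it has no bearing on the coupling chemistry.

I would run your recipe as written, with the small no-EDC portion and both targets in triplicate. Call it a yes when complementary target on coupled single beads clearly exceeds both the scrambled and no-EDC signals.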